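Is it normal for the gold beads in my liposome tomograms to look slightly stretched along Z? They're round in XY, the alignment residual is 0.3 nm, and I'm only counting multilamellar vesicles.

Yes, that's normal. The stretching comes from the missing wedge: because you can't tilt to 90°, resolution is poorer along Z. For a ±60° series, beads typically look about 1.3 to 1.6 times longer in that direction, often with faint X-shaped streaks in XZ. Round beads in XY and a 0.3 nm residual indicate good alignment, so there's nothing to fix or recollect.

The same effect makes membranes fade at the top and bottom of each liposome, so a few habits help when counting:

- Score lamellarity in XY slices through each vesicle's equator, where the bilayers are sharpest. Averaging about 5 to 10 nm of slices makes faint inner membranes easier to see.
- Scroll through Z to confirm that an inner vesicle is enclosed, without expecting its membrane to close at the poles.
- Decide beforehand how you'll score concentric layers versus several separate vesicles inside one, and apply a consistent rule to those cut off by the edge of the field.

You can go ahead and count from the reconstructions you have.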